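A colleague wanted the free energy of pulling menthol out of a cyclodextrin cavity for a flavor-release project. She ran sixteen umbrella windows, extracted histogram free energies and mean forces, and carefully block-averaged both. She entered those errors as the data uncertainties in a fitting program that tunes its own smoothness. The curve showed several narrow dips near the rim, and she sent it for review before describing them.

Refit before interpreting those dips. Even accurate block errors omit the mismatch between a smooth model and the data, and a fit given too little noise can shorten its length scale until it traces that mismatch.

Use a Gaussian process over values and derivatives. On its covariance diagonal, replace the entered variances with two unknowns, one shared by the histogram energies and one by the forces. Sample them jointly with the length scale and amplitude, using priors that allow noise well above the block estimates. Then average the profiles and see which dips survive.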